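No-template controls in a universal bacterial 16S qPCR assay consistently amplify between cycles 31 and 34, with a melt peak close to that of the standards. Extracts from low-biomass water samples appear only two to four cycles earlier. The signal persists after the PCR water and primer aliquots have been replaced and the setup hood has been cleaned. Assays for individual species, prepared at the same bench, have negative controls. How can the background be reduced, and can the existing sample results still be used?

The likeliest source is bacterial DNA in the master mix, since polymerase preparations commonly carry traces from manufacture. That explains the genuine-looking melt peak, the clean species assays and why cleaning made no difference. Carryover of your 16S standard or amplicon is the next possibility.

To distinguish them, run six to eight no-template controls (NTCs) each with your current mix and one certified low in bacterial DNA, alongside standards. If both stay positive, try a newly synthesized primer lot and fresh plastics in another room. Sequencing the NTC product can help, as a clean match to your standard suggests carryover, unless that standard is E. coli, also a common reagent contaminant.

To improve the margin:

- Switch to the low-DNA mix, or treat yours with a heat-labile, double-strand-specific DNase and inactivate it before adding template. Check that low standards still amplify normally.
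- For carryover, replace exposed stocks, add standards last in a separate area and use dUTP/UNG in future runs.
- Process more water, elute in 30-50 µL and add more template, checking for inhibition. Ten times more input gains about 3.3 cycles.

Some late signal will probably remain, which is acceptable if samples are well clear of it.

The existing results are only partly usable. A gap of two to four cycles is about 4 to 16 times background, but your NTCs themselves span eightfold. Extraction blanks are the proper comparison, because kits add DNA too. If you have none, run at least three now, ideally with the same kit lots.

- Samples consistently at least 3.3 cycles ahead of the blanks, and within the standard curve, can be reported with the background stated. Make any subtraction in copies, never in Cq.
- Report closer samples as below the quantification limit, and those overlapping the blanks as indistinguishable from background.

Your species-specific results are unaffected. Save the remaining extracts and rerun the borderline ones once the background is lower.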